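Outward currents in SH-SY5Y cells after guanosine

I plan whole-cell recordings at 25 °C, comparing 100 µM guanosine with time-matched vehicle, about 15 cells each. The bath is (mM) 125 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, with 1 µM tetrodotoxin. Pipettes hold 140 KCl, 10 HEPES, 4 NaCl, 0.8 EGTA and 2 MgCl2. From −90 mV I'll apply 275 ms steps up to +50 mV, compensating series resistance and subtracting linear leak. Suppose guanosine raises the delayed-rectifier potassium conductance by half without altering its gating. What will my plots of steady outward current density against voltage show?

Your solutions put the potassium reversal potential near −91 mV. Current is conductance times open probability times driving force, so with gating unchanged, the delayed-rectifier current rises by half at every voltage where it is active.

If the plots misled you despite clean vehicle recordings, I would first suspect another current that survives linear leak subtraction. Chloride reverses near +2 mV here, so an outwardly rectifying chloride current could contribute at positive steps, while unblocked calcium channels could add inward current and recruit calcium-activated potassium channels. However, the delayed rectifier normally dominates sustained outward current in these cells. Even if an unchanged contaminant supplied a fifth of the total, you would still see a 40% increase. It would have to supply most of the current to hide the effect, which is unlikely.

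I would next suspect residual series resistance, because the larger currents lose more of their command voltage, and vehicle cannot cancel that difference. As a rough example, 1 nA through 3 MΩ uncompensated loses 3 mV, while 1.5 nA loses 4.5 mV. Against about 140 mV of driving force at +50 mV, that barely changes the ratio.

Finally, dividing by capacitance could conceal extra conductance if guanosine also enlarged the cells. Cancelling the effect would take 50% more membrane, which is implausible with acute exposure. It would deserve attention after days of treatment, and your capacitance readings would reveal it.

You should see two outwardly rectifying curves that overlap near zero at negative voltages, begin rising together at roughly −30 to −20 mV, and separate progressively with depolarisation. The guanosine curve will be about 1.5 times the vehicle curve, perhaps slightly less, so an illustrative 40 pA/pF would become nearly 60 pA/pF. There will be no sideways shift, and normalising each curve to its own value at +50 mV should superimpose them.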